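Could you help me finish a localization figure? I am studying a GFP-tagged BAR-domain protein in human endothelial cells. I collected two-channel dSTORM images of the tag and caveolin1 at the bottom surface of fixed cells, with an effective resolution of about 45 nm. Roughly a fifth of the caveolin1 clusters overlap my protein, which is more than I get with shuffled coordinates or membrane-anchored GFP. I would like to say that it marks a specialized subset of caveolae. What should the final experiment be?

The essential addition is clathrin, imaged as a third channel in the same cells. Caveolae are about 100 nm across and often sit against clathrin coats, so at your resolution a protein on a coat's rim can spill onto its neighbor. Shuffling erases that adjacency, and uniform GFP does not share it. A clathrin protein could therefore pass both controls and give the same one-fifth overlap as a real partner.

1. Unroof the cells to clear cytosolic and vesicular signal. Place them in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, squirt on 2% paraformaldehyde through a 19-gauge needle, and postfix in 4%.
2. Label GFP, caveolin1, and clathrin heavy chain with three separable dSTORM dyes, and check channel registration.
3. Prepare parallel coverslips with cavin1 as a caveolar standard and dynamin2 as a clathrin-associated standard.
4. Record whether each caveola has above-background signal within about 75 nm of its center. Score the clathrin structures too, rims included.
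5. Calculate the positive fraction separately for caveolae near and far from clathrin. Begin with one caveolar radius plus your resolution, about 100 nm from the coat edge. This division is reasoned but unvalidated, so see whether other distances change your answer.
6. Align and average about 100 caveolae and compare your protein's radial profile with caveolin1. Look at single caveolae as well, since averaging weakens a subset's signal.
7. Claim a caveolar subset only if the signal follows caveolae, survives away from clathrin, and exceeds both chance and dynamin2. If it appears only beside clathrin, the claim is unproven.

Confirm with an antibody to the endogenous protein, and take ambiguous cases to correlative platinum replica electron microscopy. A negative result would still leave room for brief, sparse, or easily washed-away binding.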